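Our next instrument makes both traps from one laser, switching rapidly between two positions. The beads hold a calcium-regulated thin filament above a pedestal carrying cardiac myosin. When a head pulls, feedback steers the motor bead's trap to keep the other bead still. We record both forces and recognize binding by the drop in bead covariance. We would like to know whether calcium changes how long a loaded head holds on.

You might end each attachment when covariance recovers fully. Under feedback, however, it can recover momentarily with the head still bound, making lifetimes look too short. So ask two questions of every gap. Is it shorter than two covariance windows? Does motor-bead force stay away from baseline throughout? If both answers are yes, count the pieces and the gap as one attachment. If force relaxes, keep them separate, however brief the gap. Do this before discarding or timing anything. Two windows is a working rule, so vary it and see whether your calcium comparison holds.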